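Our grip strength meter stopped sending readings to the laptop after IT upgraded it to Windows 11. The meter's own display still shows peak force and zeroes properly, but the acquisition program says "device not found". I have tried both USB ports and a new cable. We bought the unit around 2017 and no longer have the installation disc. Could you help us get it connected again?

The likeliest cause is a missing or incompatible USB driver, since many meters use a USB-to-serial chip that needs its own. Open Device Manager, plug in the powered meter, and watch which entry appears.

If you see an unknown device or a warning, open Properties, then Details, then Hardware Ids. VID_0403 means FTDI, VID_10C4 means Silicon Labs, and VID_067B means Prolific. Ask IT to install the driver from the meter's or chip's manufacturer, so you won't need the disc. Older Prolific chips may need an earlier driver or, if the chip is in an external adapter, an FTDI replacement. IT can also check whether Memory Integrity is blocking the driver.

If it appears normally under Ports, its COM number has probably changed. Select that number in your program, or reassign it to a free one from COM1 to COM4 under Port Settings, Advanced. Then try running the program as administrator in Windows 7 compatibility mode.

If nothing appears, try another computer. Detection there points to the laptop, possibly a new USB restriction that IT can lift.

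Should none of this work, send the manufacturer your model and serial number and request current software, backing up the existing program folder and data before reinstalling. Meanwhile, you can keep testing by writing down peak force from the display.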